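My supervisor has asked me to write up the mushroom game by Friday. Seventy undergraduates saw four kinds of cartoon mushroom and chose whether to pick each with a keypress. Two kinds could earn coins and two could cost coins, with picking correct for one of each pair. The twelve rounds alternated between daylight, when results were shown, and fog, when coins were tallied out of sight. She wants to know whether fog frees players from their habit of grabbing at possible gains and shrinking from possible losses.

My first instinct is that unseen coins should have less pull. But the mushrooms keep their learned value in fog, and what vanishes is the visible effect of picking. I should predict more Pavlovian bias there, with picking falling mostly for the costly mushrooms. An increase of a third or so would be unsurprising, though that figure has little evidence behind it and I need my own estimate.

Total accuracy cannot answer her question. If correct abstentions rise by more than correct picks fall, players could score better in fog while becoming more biased.

So I need four accuracies for each player in each round. My index will be (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), with daylight and fog never merged. Only daylight belongs beside published values from tasks with constant feedback.

For the test, I will use the mixed model accuracy ~ action × valence × weather × centered round. Nogo, avoid and fog get +0.5, while go, win and daylight get −0.5. My prediction is then a positive action × valence × weather coefficient. I want a by-player slope on it, provided that is estimable.

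Fog always follows daylight, so time could masquerade as weather. I will estimate the drift, allowing that bias might grow with practice, and check fog rounds against neighboring daylight rounds for learning that a straight line would miss.

The main figure must show how each condition shifts, with overall accuracy and go minus nogo accuracy underneath. If go-to-win is pinned near the top, plain reluctance to pick could produce the whole increase. A trial-by-trial logistic fit will tell me whether the effect is tied to the percentage scale.

That still leaves the cause open. I will compare models where fog changes go bias, Pavlovian weight or both, and propose asking future players how much control they feel. For Friday, I will present caution and reduced perceived control as two live possibilities.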